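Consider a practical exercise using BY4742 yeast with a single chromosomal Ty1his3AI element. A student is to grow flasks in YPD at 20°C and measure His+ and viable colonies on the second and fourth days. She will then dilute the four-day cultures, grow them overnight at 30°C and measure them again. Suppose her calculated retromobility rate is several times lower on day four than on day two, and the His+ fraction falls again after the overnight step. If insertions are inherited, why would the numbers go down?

Such declines are a known behavior of this system. The apparent rate can be roughly sixfold lower in early stationary phase than in mid-exponential phase. Overnight regrowth at 30°C can also reduce the His+ fraction substantially, a loss known for stationary cells fractionated by density. Handling can therefore shift a result as much as a mutation does.

A marker's frequency records accumulated events only if the marker is stably inherited and its carriers grow and plate as well as other cells. Which condition fails here has not been established. Cells in which Ty1 has moved might stop dividing or be outcompeted. Alternatively, some His+ colonies might come from intermediates that finish inserting after plating, and those intermediates might be lost when Ty1 is inhibited. The higher exponential value is therefore not necessarily the true insertion rate.

Under either explanation, comparisons require matching growth histories.

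1. Inoculate replicate cultures at 5,000 cells/mL and grow them at 20°C.
2. Harvest in mid-exponential phase, after about two days in rich medium. There will be fewer cells per mL than on day four, so collect a larger volume.
3. Allow slower strains extra time to reach a similar density, which approximately matches their doublings.
4. Plate at once on medium lacking histidine and, after dilution, on nonselective medium. Divide His+ colonies per mL by viable colonies per mL to obtain the frequency.
5. Report the harvest phase and the doublings, calculated as log2(final density/starting density).

A laboratory with an established saturation protocol can check it by sampling replicate control and test cultures in mid-exponential phase, at saturation and after overnight regrowth at 30°C. If frequencies hold or rise as expected, the protocol can stay. Equal declines preserve relative comparisons, provided harvest and outgrowth are standardized. Unequal declines call for direct plating after matched doublings, with each phase reported separately.

The student should use her directly plated day-two samples for routine comparisons and report day four as a separate stationary-phase measurement.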